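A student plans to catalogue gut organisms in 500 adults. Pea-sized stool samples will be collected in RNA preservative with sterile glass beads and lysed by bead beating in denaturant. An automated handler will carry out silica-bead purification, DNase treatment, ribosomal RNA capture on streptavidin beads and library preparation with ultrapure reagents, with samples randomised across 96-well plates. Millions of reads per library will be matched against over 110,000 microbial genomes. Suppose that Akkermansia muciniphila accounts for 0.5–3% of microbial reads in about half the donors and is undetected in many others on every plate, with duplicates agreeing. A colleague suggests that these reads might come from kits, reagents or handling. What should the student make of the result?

The student should accept the result as real: Akkermansia muciniphila is present and transcribing in about half of these adults.

Reagent contamination matters most when samples contain very little microbial material. A pea-sized piece of stool holds roughly ten billion or more bacteria, whose RNA overwhelms the traces in kits. To supply 0.5–3% of reads, a contaminant would have to contribute the equivalent of roughly tens to hundreds of millions of cells. A contaminated reagent would also affect nearly every well it entered, whereas here positive and negative donors share every plate. Sporadic splashes would not follow donor identity through randomisation and give matching duplicates.

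The biology fits as well. A. muciniphila is a common mucin-degrading resident of the colon, often found at this level and varying widely between people. It is not a typical inhabitant of skin or purified water.

It belongs in the catalogue at the measured share of microbial RNA reads, with the negative donors recorded as not detected.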